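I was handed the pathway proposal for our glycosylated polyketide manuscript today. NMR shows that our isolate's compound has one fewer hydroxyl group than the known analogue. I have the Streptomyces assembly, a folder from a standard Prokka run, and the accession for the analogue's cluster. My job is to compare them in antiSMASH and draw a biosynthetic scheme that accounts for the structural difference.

A missing oxygenase would make a tidy explanation, so I need a gene list that cannot hand me one through a filtering rule. Prokka ordinarily drops a coding sequence when it overlaps a predicted RNA, and a shaky tRNA on the reverse strand is enough. If I use that folder, antiSMASH will inherit any such gap. Asking for gene finding will not help once the records are annotated.

I will therefore start from the sequence alone:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir pathway isolate.fasta`

I will do likewise with the analogue's cluster, keeping its published functional assignments. Our locus tags can be matched back by location and strand once I have paired the proteins.

If an oxygenase still seems missing, I will use tblastn and examine its expected neighbourhood before removing an arrow from the scheme. I have no grounds yet to think this genome is affected, but Prokka's log should list any exclusions. If the gene is intact, I cannot blame gene loss, although its expression and activity remain open questions.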